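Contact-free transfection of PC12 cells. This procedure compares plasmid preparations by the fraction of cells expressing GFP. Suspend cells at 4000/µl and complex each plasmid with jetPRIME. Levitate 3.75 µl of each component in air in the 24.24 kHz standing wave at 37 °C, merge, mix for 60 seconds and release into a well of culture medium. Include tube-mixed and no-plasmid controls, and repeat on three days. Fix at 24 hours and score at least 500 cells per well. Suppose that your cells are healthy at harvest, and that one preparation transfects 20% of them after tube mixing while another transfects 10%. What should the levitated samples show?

The levitated samples should rank the preparations as the tubes do, with the first giving roughly twice as many green cells as the second. The same cells meet the same jetPRIME complexes, and most uptake and all expression take place during the following day in the well.

To overturn that, the minute in the sound field would have to damage the cells badly or act on one preparation more than the other. Ultrasound near 24 kHz may suggest a sonicator, which does break cells and shear DNA. Here, however, the sound travels through air, and almost all of it is reflected at the liquid surface. A stably held drop undergoes internal circulation without the violent cavitation produced by an immersed probe, and the DNA is already condensed into complexes. Evaporation from 7.5 µl over 60 seconds is roughly a few percent, perhaps a tenth in dry air, and is reversed on release into medium. Both preparations share these conditions, and the cells are healthy at harvest.

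The different mixing may shift the absolute efficiencies, so exactly 20% and 10% are not guaranteed. Counting 500 cells gives a standard error of about one to two percentage points per well, small enough to resolve a gap of this size across three days.

The original expectation therefore holds. Both preparations should yield GFP-positive cells, the first clearly ahead at roughly two to one, while no-plasmid wells show only background.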